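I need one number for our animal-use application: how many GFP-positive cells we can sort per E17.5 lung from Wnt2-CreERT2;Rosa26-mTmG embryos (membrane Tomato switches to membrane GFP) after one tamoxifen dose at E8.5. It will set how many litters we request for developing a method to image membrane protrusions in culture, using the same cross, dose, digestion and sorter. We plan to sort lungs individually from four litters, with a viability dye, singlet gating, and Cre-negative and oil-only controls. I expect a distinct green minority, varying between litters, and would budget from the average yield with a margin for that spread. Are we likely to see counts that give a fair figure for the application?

A fair figure would appear as a distinct population of live green cells, recovered in broadly comparable numbers across litters. What matters is whether you could see that and still request the wrong number of animals.

A single E8.5 dose catches a small progenitor pool, so modest differences in embryonic stage could shift labelling considerably. Digestion may also destroy or leave behind many of the branched mesenchymal cells. Both would matter if you were estimating the size of the lineage, but you need the recoverable yield, and your later work will incur the same losses with the same cross, dose, digestion and sorter.

The green events could instead mislead you by not being labelled cells. Your Cre-negative lungs cover autofluorescence, the oil-only lungs cover tamoxifen-independent recombination, and the viability and singlet gates remove most dead cells and clumps. A subtler possibility is that torn green membrane sticks to unlabelled cells, which could pass those gates and would not be revealed by your controls. However, such cells would remain fully red, whereas true recombinants will have had about nine days of division and turnover to lose their Tomato. The ordinary GFP-against-Tomato plot should therefore separate them. That interval also leaves ample time for GFP to accumulate.

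That leaves sampling. Littermates share a dose and a similar stage, so you effectively have four independent observations. These will estimate the spread only roughly, but that is adequate for an application with a margin, and sorting lungs individually will show how much variation lies within litters. The absolute yield cannot be predicted from these details, although even a low one would be a valid figure to budget from.

So yes, I expect the counts to be fair for your purpose. Go ahead as planned, and use the average sorted yield per Cre-positive lung with your margin for variation between litters.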